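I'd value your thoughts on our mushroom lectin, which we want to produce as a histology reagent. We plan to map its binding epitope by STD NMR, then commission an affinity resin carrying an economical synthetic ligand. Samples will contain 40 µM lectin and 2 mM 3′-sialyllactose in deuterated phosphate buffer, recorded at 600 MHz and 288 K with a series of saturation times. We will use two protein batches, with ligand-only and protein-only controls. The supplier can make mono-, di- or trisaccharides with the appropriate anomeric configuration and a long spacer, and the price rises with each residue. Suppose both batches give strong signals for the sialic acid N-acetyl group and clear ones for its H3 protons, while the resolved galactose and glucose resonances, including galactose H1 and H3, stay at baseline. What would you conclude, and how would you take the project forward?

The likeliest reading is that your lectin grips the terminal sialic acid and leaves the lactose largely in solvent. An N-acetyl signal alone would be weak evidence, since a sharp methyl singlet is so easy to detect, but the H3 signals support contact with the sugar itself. Your purchase depends on a further question, which is whether galactose could be needed and still give this spectrum. STD reports nonexchangeable protons close to the protein, and you can read only those that are resolved. Hydroxyl contacts are not seen directly in deuterated buffer, and the protons around galactose C4 to C6 lie in a crowded region. That edge could touch the lectin while H1 and H3 point away. The map therefore shows that sialic acid makes contact, but leaves open whether it is sufficient.

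Removing the lactose tests that directly. Before commissioning anything, record STD spectra of 2-O-methyl-α-Neu5Ac and 6′-sialyllactose, each at 2 mM with 40 µM lectin, beside the parent under the same conditions. If the methyl glycoside binds and competes well with the parent, order the α-linked monosaccharide resin. If it shows no detectable binding, the neighbouring sugar probably matters, so keep galactose in its 2,3 linkage. The isomer will also indicate whether linkage is likely to affect your tissue staining.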